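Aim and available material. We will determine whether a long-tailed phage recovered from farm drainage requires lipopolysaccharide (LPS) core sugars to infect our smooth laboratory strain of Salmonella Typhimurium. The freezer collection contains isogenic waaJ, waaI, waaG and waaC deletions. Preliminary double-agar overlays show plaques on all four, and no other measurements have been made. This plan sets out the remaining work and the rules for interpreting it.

All four available mutants cut the core's main chain and therefore also lack O-antigen. Its absence can open a protein route that wild-type cells do not offer, so their sensitivity cannot establish that the core is dispensable. The frequency of this effect is unknown, and we will test for it directly.

Our primary comparison will be wild type against ΔwaaB, which lacks the branch galactose, Gal II, while remaining smooth. We will accept this mutant only if silver staining shows a ladder resembling wild type, because reduced coverage could admit the phage through a protein. The panel will also contain complemented ΔwaaB, the complete-core rough control ΔwaaL, and ΔwaaG.

Efficiency of plating will be the test strain's titre divided by its reference titre. Wild type will be the reference for smooth strains and ΔwaaL, and ΔwaaL will be the reference for truncations.

Adsorption will be measured on all strains regardless of plaquing, as 1 − (supernatant titre / cell-free control titre). Initial conditions will be 0.01 phage per cell for 20 minutes, refined with a wild-type time course.

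We will apply the following rules.

- Resistance of ΔwaaB with rescue by complementation will establish a Gal II requirement, whatever the truncations show.
- Sensitivity of ΔwaaB will show only that Gal II is dispensable. Main-chain requirements in smooth cells will be reported as unresolved.
- Weak adsorption with normal plating on a truncation will suggest that the core helps attachment to rough cells without being essential.
- Greater sensitivity of ΔwaaL will identify O-antigen as a barrier. Resistance will indicate that O-antigen is required and make the truncations uninformative.

Finally, we will preincubate phage with purified LPS. Binding to Gal II predicts that wild-type and complemented LPS will block adsorption and that ΔwaaB LPS will not. Candidate protein receptors, including OmpC, will be deleted in both smooth and rough backgrounds.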